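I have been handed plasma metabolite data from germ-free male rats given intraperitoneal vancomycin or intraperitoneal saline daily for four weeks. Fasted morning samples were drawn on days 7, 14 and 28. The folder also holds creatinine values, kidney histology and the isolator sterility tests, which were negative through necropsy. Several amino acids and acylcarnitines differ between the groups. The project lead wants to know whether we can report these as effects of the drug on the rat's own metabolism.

Could gut bacteria explain any of this? In conventional rats I would have to take that seriously. Although vancomycin is cleared mainly by the kidneys, repeated injections can lower secondary bile acids and hippuric acid much as oral dosing does, possibly because some drug arrives in bile. I would want fecal drug levels and community profiles before calling anything systemic.

These rats, however, were germ-free and stayed so. Any drug reaching the intestine had no bacteria to disturb. The ordinary reading holds, and fecal drug assays would not change it.

I will divide each value by the same-day saline median, take log10, and fit treatment and day as fixed effects with rat as a random effect. Then I will contrast vancomycin with saline and adjust for the number of metabolites tested. I will read the results alongside creatinine and histology, because kidney injury is one way the drug could act on the host. Differences that hold up can go into the report as host effects.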